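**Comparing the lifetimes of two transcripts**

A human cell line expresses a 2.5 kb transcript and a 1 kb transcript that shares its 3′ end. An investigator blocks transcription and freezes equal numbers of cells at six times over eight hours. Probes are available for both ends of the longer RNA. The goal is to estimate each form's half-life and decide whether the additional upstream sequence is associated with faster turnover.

Half-lives fitted to unchecked counts can look misleadingly alike. Whenever a long RNA is only partly copied, it can enter the short category, mixing its decay into the other curve.

The remedy is to preserve each molecule as one cDNA. Prime 500 ng of high-integrity, DNase-treated RNA with a single gene-specific oligonucleotide just past the 3′ amplicon, extend with SuperScript IV, and only then form droplets. Linkage can survive over nearly 3 kb. With under 20% of droplets occupied, calculate long copies per droplet as −ln(1 − f), f being the double-positive fraction. The remaining 3′ copies are short forms. Correct for droplet volume and dilution, fit exponential decays, and calculate each half-life as ln(2)/k.

Purified synthetic RNA invites a different choice. There, two-region, Poisson-corrected one-step RT-ddPCR can approach electrophoresis at roughly 9 kb, while hexamer- or oligo(dT)-primed two-step can fall far short.

Neither workflow is immune to false fragmentation, and differences among laboratories remain unexplained. Before fitting, test RNA of known integrity and confirm that knocking down the long form leaves short counts steady.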